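A treatment aimed at one process can shift a connected one, and the intended target then gets credit for both. Today's reading supplied an example. Arabidopsis buds dosed for days with potassium iodide lose hydrogen peroxide, but their mature petals also show more superoxide. Nobody knows why. Misshapen cells could be due to either change, so the advice is to stain for both and include a superoxide scavenger. What I take from it is that the second process needs its own test.

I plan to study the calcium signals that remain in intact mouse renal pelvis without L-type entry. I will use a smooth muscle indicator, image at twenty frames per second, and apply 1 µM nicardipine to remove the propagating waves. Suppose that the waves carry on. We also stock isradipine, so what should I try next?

Switching bottles until the waves vanish would leave my interpretation hanging on one reagent's selectivity. Isradipine would be my iodide, L-type entry the peroxide, and T-type entry the unintended change. Unlike the petal case, there is a known route, since isradipine inhibits T-type channels. I could lose signals that those channels support and wrongly call them L-type dependent.

Surviving waves would not prove L-type independence either. At 1 µM in this tissue, nicardipine spares frequency and propagation, possibly because Cav1.3 is relatively insensitive, whereas isradipine abolishes detectable waves. Neither explanation has been tested directly.

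Next I will run nicardipine, isradipine and the selective T-type blocker TTA-A2 separately, from 1 nM to 10 µM in tenfold steps, with time-matched vehicle. If only isradipine works among the dihydropyridines, I will describe whatever remains as "isradipine-resistant signals", without claiming to have removed only L-type entry.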